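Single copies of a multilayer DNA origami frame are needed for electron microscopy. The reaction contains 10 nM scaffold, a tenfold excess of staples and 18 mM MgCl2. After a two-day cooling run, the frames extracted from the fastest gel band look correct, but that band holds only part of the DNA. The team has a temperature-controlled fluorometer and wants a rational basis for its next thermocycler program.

Scattering per particle grows roughly as mass squared. Staples therefore contribute little, while folding, which doubles scaffold mass, raises intensity sharply. Once intensity plateaus, that step's folding is essentially finished, and further warmth appears mainly to build aggregates.

Hence, set both wavelengths to 350 nm, denature at 67 °C and record 30 minutes per degree downward. Useful annealing time is the sum of plateau times at strongly rising steps, often just 1–4 hours. Program 15 minutes at 67 °C, those dwells, and rapid cooling to 4 °C. Verify by gel and imaging, since aggregates scatter too.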